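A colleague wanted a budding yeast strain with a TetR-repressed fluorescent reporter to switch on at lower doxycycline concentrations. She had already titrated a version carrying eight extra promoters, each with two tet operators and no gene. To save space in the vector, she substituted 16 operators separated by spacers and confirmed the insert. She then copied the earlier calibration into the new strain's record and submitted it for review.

The calibration needs to be measured again. Matching the operator count does not ensure that two arrays withdraw equal amounts of TetR. In E. coli, bare operators are stronger decoys than those in promoters, even promoters lacking genes. Her starting expectation should be greater leak, lower fold induction and switching at less doxycycline. Support in yeast is limited to binding of a related regulator, so she should test both architectures.

She should build each with 4, 8 and 16 operators in the same vector and include that vector empty. Sites per cell are repeats × operators per repeat × vector copies. The titration should include zero and reach below the old range.

Fitting αk + kIⁿ/(Kⁿ + Iⁿ) against dose I gives leak αk, amplitude k, midpoint K and steepness n, although K is meaningless for nearly flat curves. Plotting leak, midpoint and fold induction against site count will show which bare array matches the original, probably one with fewer than 16 sites. She should then check its stability and cell-to-cell variation.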